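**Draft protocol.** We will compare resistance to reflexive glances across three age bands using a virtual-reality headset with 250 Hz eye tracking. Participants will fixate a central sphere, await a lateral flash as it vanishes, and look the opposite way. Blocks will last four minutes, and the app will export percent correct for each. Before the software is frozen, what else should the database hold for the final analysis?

**Comments.** This design reduces events with different timings to a single figure before storing them. When outcomes depend on timing, that reduction permanently confounds how well a system works with when it was sampled.

Your block scores would merge visual capture, rule lapses and response speed, so a cautious age band could be reported as more resistant. Timestamps will help, but waiting for the flash will also leave few early responses to store. In urgent screen-based tasks, capture can be deepest about 100 ms after the cue. Results are inconsistent between labs, and the pattern needs confirming in your headset. Revise the task and export together, so that you can compare accuracy at matched processing times.

1. Make the sphere's disappearance the go signal. Follow it with the flash after 0–350 ms, chosen unpredictably, and set a deadline 450 ms after disappearance.
2. Store fixation offset, actual flash onset, saccade onset and direction for every trial, including guesses. Allow for several thousand trials per person.
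3. In a pilot, plot accuracy against flash-to-saccade time in sliding 20–40 ms bins. Check for coverage of 0–300 ms, a start near chance and a dip.
4. Compare ages on the dip and on recovery to 75% correct. Derive lapses only from each band's plateau, sampling later if its curve is still climbing.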